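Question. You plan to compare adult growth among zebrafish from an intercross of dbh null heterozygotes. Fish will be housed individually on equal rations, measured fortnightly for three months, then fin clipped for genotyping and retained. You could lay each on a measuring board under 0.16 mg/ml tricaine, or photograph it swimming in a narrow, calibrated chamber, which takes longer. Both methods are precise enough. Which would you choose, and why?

Model answer. Unequal access to food commonly confounds growth comparisons, but separate housing and equal rations remove that difficulty. The important difference is that one method exposes mutants to a drug at a level chosen for wild types. Tolerance need not carry over to a new genotype, however healthy it looks, and when it does not, the act of collecting data selects which animals remain.

On the measuring board, the unidentified homozygous quarter would face that selection every fortnight. Their growth records would be cut short, and any survivors might be unrepresentative. The investigator could lose the comparison altogether, or wrongly decide that the mutants die spontaneously as adults.

I would choose the chamber, because adult dbh homozygotes often die after tricaine at 0.16 mg/ml. This could not be deduced from the gene's function, and its mechanism is unknown. They also sometimes die during or just after mating, so I would use heterozygotes for any later breeding.

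The final clip still requires anesthesia, and genotypes will still be unknown. Every fish, including the first, should therefore receive 0.08 mg/ml, which homozygotes survive. I would add 4 ml of buffered 4 mg/ml stock to 196 ml of system water, wait out the slower induction, clip as soon as the fish is unresponsive, and watch it in fresh water until it swims normally.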